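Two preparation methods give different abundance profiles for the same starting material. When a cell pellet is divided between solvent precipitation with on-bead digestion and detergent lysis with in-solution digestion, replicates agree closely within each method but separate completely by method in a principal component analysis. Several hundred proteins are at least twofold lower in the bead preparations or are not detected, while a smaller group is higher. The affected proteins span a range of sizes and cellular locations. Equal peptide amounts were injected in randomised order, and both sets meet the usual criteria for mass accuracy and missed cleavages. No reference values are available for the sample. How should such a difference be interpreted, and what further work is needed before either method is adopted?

The difference is most likely reproducible bias in extraction and recovery, and neither profile can be taken as the true one. Separation in a principal component analysis is expected when replicates are tight. The excess of lower values does suggest losses in the bead workflow, but equal peptide loading makes the measurements relative, so the higher proteins may simply occupy a larger share of what remains.

The likeliest cause is that solvent-precipitated protein was incompletely dispersed or captured, or was extracted less thoroughly than with detergent. Next come peptides retained on the beads and incomplete digestion of the aggregates. Missed cleavage rates describe only the peptides recovered, so they can look excellent while protein remains undigested on the beads. Size and location do not exclude any of these. Compare hydrophobicity, charge and abundance, and check whether all peptides from a protein move together, which suggests protein loss. Examine missing values without imputation, as they may only reflect the detection limit.

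The quickest direct test is to account for the material. Measure peptide yield per unit input, then run the input, binding supernatant, washes and a hot SDS extract of the digested beads on a gel, including any debris discarded in either method. Protein in the supernatant calls for more solvent or beads, typically 70 to 80% solvent and ten parts beads to one of protein. Protein left on the beads calls for better dispersion, less drying and added Lys-C. Peptides recovered by a second elution justify making that step routine.

If the protein was precipitated onto silica beads with butanol/acetonitrile and digested overnight at room temperature, also try heat-stable rapid trypsin in its own buffer (1:10 enzyme to protein, 60°C, 40 minutes with shaking). This can identify more proteins, possibly because heat makes the aggregates accessible. Any advantage over 37°C digestion or on other beads is uncertain, so compare identifications and sequence coverage side by side.

Next, cross the two lysis methods with the two digestion methods, using four replicates each, to locate the responsible step. Include mixtures with yeast or bacterial cells added at known ratios before lysis, and repeat on another day.

Adopt the method that recovers those ratios, covers the proteins of interest and remains reproducible. Consistent bias largely cancels in comparisons within a method, so either may be adequate, but they should never be mixed within a study. Absolute quantification would additionally require labelled protein standards.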